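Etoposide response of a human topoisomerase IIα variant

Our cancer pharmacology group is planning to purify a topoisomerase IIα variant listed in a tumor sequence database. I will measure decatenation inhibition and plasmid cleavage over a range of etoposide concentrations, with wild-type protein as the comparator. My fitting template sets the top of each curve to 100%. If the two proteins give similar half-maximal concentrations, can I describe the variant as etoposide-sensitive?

Best answer: Normalizing each curve and comparing midpoints is the usual routine, but it discards the amount of DNA broken. An enzyme that barely cleaves can look just like wild type, and the decatenation IC50 only tells you about catalysis.

This gives a wrong call with E. coli gyrase and gepotidacin, where a resistant variant keeps its midpoints but loses most of its drug-induced cleavage. That pattern isn't established for human enzymes or etoposide, but your own gels can show whether your variant loses cleavage.

Use equal concentrations of the two proteins and titrate until cleavage levels off, with a drug-free lane for each. Quantify linear and nicked products separately, as etoposide gives both, and express them as percentages of input plasmid. Subtract each protein's own background, switch off the template's rescaling, and report the net plateaus next to the midpoints.

If the variant's plateau collapses, report that as biochemical evidence for resistance. Describe it as sensitive only if it keeps most of both its potency and its net cleavage.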